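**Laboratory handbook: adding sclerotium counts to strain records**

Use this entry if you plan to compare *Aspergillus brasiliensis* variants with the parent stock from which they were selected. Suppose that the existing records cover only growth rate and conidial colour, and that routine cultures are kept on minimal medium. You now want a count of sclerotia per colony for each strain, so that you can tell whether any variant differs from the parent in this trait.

1. **Test the parent before the variants.** A parent that makes no sclerotia cannot reveal a loss. This can happen on plain agar in *A. niger*, where Triton X-100 induces them. The treatment has not been established for other species, so this pilot decides your medium.

2. **Pour malt extract agar with and without 10 mL Triton X-100 per litre (1% v/v).** Do not just supplement your routine plates, as bench experience with *A. niger* is that this dose fails on minimal and complete media.

3. **Prepare the inoculum.** Harvest seven-day conidia in 0.9% NaCl with 0.02% Tween 80, and filter out hyphal fragments so that you can count accurately.

4. **Spread about 25–100 conidia per 9 cm plate.** For example, 100 µL at 500 conidia/mL delivers about 50, leaving separate colonies to score.

5. **Incubate at 30°C with consistent lighting.** Examine under a stereomicroscope on day 6, and return on day 14 so that slow formation is not missed.

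6. **Choose the medium from the parent's response.** If sclerotia appear only with Triton, use those plates. If they appear on both, plain plates may be enough. If there are none, try potato dextrose or oatmeal agar with 1% Triton, and hold off scoring until the parent responds. When a pilot is impossible, begin with malt extract agar plus 1% Triton and include the parent.

7. **Run the comparison about three times independently.** Match plating densities and put the parent on the same medium batch each time, since induction can vary between experiments.

8. **Record colony size as well as sclerotia per well-separated colony.** Poor tolerance of detergent could lower a count, so accept a variant's zero only when it grew adequately and the parent formed sclerotia.

9. **Enter each result relative to that run's parent.** Describe counts from detergent plates as Triton-induced sclerotium formation, and fill in the ordinary growth and conidiation fields from detergent-free cultures.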